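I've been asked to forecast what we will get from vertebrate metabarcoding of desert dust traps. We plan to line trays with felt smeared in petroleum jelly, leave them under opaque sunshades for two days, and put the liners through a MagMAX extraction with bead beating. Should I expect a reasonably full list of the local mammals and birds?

Sun damage comes to mind first, but the shades and brief exposure should limit that.

I'm less comfortable that the substance retaining the dust travels with it into the lysate. An aid to capture can become an obstacle to purification or PCR, so a visibly loaded trap may deliver little readable DNA. If the jelly acts that way, my list will be short, and sparse desert fauna will be an all too believable explanation.

I can only suspect this. In wetland air sampling, paraffin gauze gives roughly half the taxa of dry cotton with DNeasy Blood & Tissue, possibly through interference. Bead-beating kits do poorly there too, and adhesive seals amplify messily.

I'll forecast a likely undercount and request a pilot. Equal areas of greased felt and dry sterile cotton gauze will sit side by side, allocated randomly to MagMAX or to DNeasy with a one-hour, bead-free lysis. I'll pick the combination on clean bands and wild taxa per trap, since total DNA concentration is no guide to richness.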